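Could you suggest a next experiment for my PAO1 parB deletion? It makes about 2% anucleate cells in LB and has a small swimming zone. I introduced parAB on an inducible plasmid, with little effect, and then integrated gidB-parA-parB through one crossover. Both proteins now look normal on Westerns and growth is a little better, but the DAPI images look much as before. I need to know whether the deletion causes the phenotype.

Results like these can arise because partition is sensitive to the dosage and balance of ParA and ParB. Plasmids can oversupply them even without inducer. An integrant can match wild type on a blot yet retain segregation and motility defects, perhaps through imbalances or timing changes that a pooled sample hides. The mechanism is unsettled and the evidence is limited, but your results leave the deletion a good suspect.

Make repair of the native locus your deciding experiment. Take the integrant through a second crossover with sacB counterselection, remaking the vector if it lacks the marker. Accept only clones whose PCR and sequence show a single wild-type locus without backbone or deletion allele.

Harvest PAO1, mutant, integrant and repaired strain from exponential LB cultures. Examine at least 5,000 repaired cells, taking 3/N as the 95% upper limit if none of the N is anucleate. Test swimming and swarming individually.

If repair cures the defects, they belong to that region despite both earlier failures. If verified clones remain abnormal, start looking for another mutation.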